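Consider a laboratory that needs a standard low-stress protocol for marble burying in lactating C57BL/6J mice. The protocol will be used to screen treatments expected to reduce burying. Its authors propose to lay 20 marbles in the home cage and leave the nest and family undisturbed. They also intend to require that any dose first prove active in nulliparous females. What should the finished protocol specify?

The home cage can stay, but the litter must leave. With pups present, these dams bury about one marble in 20, too few to show a reduction. Keep the pups warm in another room, separate treated and vehicle dams equally, and report burying during pup separation.

Repeated low-dose citalopram lowers burying in separated dams yet has no detectable effect in nulliparous females. If lactation raises drug sensitivity, related compounds may do likewise. The protocol should therefore specify a brief, timed separation and omit the requirement for activity in nulliparous females.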